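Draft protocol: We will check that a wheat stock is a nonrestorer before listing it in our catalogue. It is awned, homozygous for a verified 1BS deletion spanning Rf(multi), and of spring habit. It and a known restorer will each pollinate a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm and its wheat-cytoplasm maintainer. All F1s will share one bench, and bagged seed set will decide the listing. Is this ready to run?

Comments: Greenhouse heat can empty wheat heads, but the control crosses on the same bench would reveal that.

The listing rests on a negative result in one generation. Such a result usually leaves open whether a gene is missing or merely not showing. An intact Rf(multi) can, for reasons unknown, leave an F1 almost sterile and still restore normally in the first backcross.

To reappear, however, the gene has to be there. This stock has physically lost the locus, and the tester supplies no 1BS, so sterility is expected to persist. Run the plan as written.

1. Make the four crosses and grow the F1s together.
2. Bag heads before flowering, and count seeds per spikelet at maturity.
3. List the stock as a nonrestorer if its F1 with the tester is sterile and the controls set seed normally.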